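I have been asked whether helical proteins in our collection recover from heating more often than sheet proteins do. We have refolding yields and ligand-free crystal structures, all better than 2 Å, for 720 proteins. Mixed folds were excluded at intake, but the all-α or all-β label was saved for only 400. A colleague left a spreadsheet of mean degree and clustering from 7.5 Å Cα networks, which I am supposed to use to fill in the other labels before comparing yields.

The refolding comparison will be only as good as those 320 missing labels. If I mix the groups, I could wash out a real difference. At 7.5 Å the classes overlap heavily on both spreadsheet columns, so I need to go back to the coordinates.

It is tempting to replace the averages with something that records how far apart contacts lie in the sequence. But the contact distance is the main problem. Around 5.5 Å, contacts two and three residues apart close triangles in helices, while sheets make few, which probably explains why the same averages work there. I cannot just pick something small, either. At 5.0 Å, the graph is nearly a bare chain and the classes can trade places.

This is my order of work.

1. I will split the 400 labelled proteins by family and lock away a test portion.
2. I will build unweighted networks, including sequence neighbours, every 0.1 Å from 5.0 to 6.0 Å and every 0.5 Å from there to 8.5 Å.
3. For each network, I will take k as twice the link count divided by the residue count. C will be the residue mean of 2t/[d(d−1)], with d neighbours and t links between those neighbours. Residues with d below two will count as zero.
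4. I will fit a logistic regression on k and C at each distance, choose the best within the training portion, and record how many adjacent distances also work.
5. I will measure all-α and all-β accuracy separately on the locked families, since the score that guided my choice will be optimistic.
6. If both hold up, I will label the remaining proteins, inspect borderline structures by eye, and compare yields, allowing for relatedness within families.

Finally, I will repeat the yield comparison using only the original labels. A marked disagreement would send me back to inspect my assignments.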